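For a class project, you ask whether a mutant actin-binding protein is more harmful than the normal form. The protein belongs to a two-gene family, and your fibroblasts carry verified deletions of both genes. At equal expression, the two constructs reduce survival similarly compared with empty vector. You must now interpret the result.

A host's redundant paralog can make added normal protein toxic, obscuring a mutant's own toxicity.

**When does that call for extra conditions?** It does when a relevant paralog is appreciably expressed. You then test vector, normal and mutant with and without its knockdown, seeking toxicity that persists only with the mutant.

**Does that apply here?** It does not, because both family members are deleted.

**How should you proceed?** Divide survival by the vector value and compare constructs across independent repeats. Similar values mean no extra toxicity was detected under these conditions.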